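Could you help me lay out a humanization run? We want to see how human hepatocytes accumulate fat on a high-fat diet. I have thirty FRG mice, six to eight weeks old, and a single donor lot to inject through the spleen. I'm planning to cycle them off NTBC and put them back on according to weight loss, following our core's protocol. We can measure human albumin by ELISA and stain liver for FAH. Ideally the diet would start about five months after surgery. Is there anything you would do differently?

I would keep your approach. Rescue by weight becomes a problem when human hepatocytes go into FRG rats, most of which die within five months on it. Weight looks poorly matched to liver enzymes in moribund rats, though that is only a qualitative impression. Rats do better with retrorsine plus a repeating week of 0.2 mg/L NTBC and four days of 5 mg/L, without it being clear which element matters most. You are using mice, which survive and repopulate well on ordinary cycling.

1. Keep the animals on maintenance NTBC in barrier housing until the protocol calls for withdrawal. They are severely immunodeficient, so use sterile food, water and bedding.

2. Record baseline weights, and give whatever preconditioning your core normally uses for this strain.

3. Thaw the hepatocytes just before surgery, count viable cells, and keep the suspension cold. Inject the core's usual dose, commonly half a million to a million cells, under anesthesia and with analgesia.

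4. Withdraw NTBC as specified. The resulting injury to host hepatocytes gives the human cells their growth advantage, so consistent cycling deserves most of your attention.

5. Weigh and inspect daily during withdrawal. Restore NTBC at the approved threshold, or earlier for hunching, lethargy or dehydration. Allow recovery before the next cycle, and observe your humane endpoints.

6. Measure albumin monthly with a human-specific ELISA, using untransplanted mouse plasma as a negative control. Rising values indicate expansion, and several milligrams per milliliter indicate substantial repopulation.

7. At about five months, rank mice by albumin and randomize to diets within similar pairs. Manage NTBC alike in both groups so that it doesn't confound the diet comparison.

8. At harvest, use FAH staining to locate the human regions, and score fat within them.

Book the surgeries and run the core's weight-based protocol as written.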